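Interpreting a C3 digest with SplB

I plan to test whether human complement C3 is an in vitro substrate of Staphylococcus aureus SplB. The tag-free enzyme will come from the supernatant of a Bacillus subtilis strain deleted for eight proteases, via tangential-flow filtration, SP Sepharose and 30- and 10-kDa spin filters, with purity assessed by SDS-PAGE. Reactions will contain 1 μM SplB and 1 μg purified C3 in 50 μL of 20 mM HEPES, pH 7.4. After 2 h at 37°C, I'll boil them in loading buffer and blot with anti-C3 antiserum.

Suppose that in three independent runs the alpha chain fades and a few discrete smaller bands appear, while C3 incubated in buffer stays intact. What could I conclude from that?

Your buffer control shows that the fragments depend on something in the enzyme preparation, so the main alternative is a carried-over Bacillus protease. C3 is about 0.1 μM, and a contaminant at 0.1% of your SplB would be roughly 1 nM, invisible on a gel but potentially enough if highly active. However, your host lacks the proteases responsible for nearly all its extracellular activity, and any remainder would have to follow SplB through cation exchange and size filtration. That makes carryover a much less likely cause than the micromolar protease you added.

Boiling can also split the C3 alpha chain at its thioester, but your identically boiled control stays intact, so that doesn't explain the result.

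You can reasonably conclude that C3 is an in vitro substrate of SplB, with limited cleavage of the alpha chain under these conditions. An identically purified catalytic serine-to-alanine mutant would make the attribution firmer, and I would expect it to leave C3 intact. With roughly ninefold excess enzyme for two hours in low-salt buffer, the result doesn't yet tell you whether cleavage is efficient, occurs in serum, or activates or disables C3.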